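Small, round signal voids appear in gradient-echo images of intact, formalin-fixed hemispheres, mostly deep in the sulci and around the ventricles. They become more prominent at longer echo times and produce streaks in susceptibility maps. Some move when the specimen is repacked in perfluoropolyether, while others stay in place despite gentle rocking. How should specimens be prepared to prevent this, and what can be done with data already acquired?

These are almost certainly trapped air bubbles, whose susceptibility difference from tissue causes both the blooming and the streaks. The stationary ones are probably wedged in sulci or under membranes. Suspect residual blood, microbleeds or calcification only where a void follows a vessel or lies within tissue or choroid plexus. CT quickly separates air from these.

For future specimens:

1. Remove the arachnoid over the sulci, if your study allows, and make sure the ventricles can vent.
2. Soak in degassed PBS for several days, flushing the sulci and ventricles gently with a syringe and soft catheter.
3. Apply moderate vacuum to the submerged specimen in cycles of 15 to 30 minutes until bubbles stop emerging. Avoid boiling the liquid, and release slowly.
4. Drain briefly and immerse in perfluoropolyether. Fill the ventricles, rotate so that each horn vents upwards, and repeat the vacuum, since transfer reintroduces air.
5. Seal without headspace and leave overnight at scanning temperature. Use solid spacers, as foam and gauze hold air.
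6. Run a quick, long-echo gradient-echo scan before committing to the full protocol.

For existing data:

1. Mask the voids on the longest echo and dilate by one or two voxels, or further if the phase remains unreliable.
2. Exclude them before phase unwrapping and background field removal, so that V-SHARP or projection onto dipole fields treats them as external sources. Masking the finished map leaves the streaks behind.
3. Use a magnitude-weighted, regularised inversion such as MEDI. If streaks persist, enlarge the exclusions and drop the late echoes.
4. Fit nearby R2* from early echoes only, and treat those values cautiously.
5. Where you have scans from two packings, reconstruct separately, register, and fill gaps from the unaffected scan, provided orientation to B0 was similar.

Signal lost at every echo cannot be recovered, so treat those voxels as missing and report how much of each region you excluded.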